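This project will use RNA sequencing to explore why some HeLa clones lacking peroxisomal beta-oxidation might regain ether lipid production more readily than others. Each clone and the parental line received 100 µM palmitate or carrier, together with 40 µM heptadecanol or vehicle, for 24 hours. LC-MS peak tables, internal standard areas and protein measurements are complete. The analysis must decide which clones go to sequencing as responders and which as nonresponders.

The supplement is palmitate, which affects ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC) differently. A mutant can recover nearly all its ether PE labeling while its ether PC stays flat. Pooling would shrink that response, and PC alone could send true responders to sequencing as nonresponders.

**Primary endpoint.** We will classify clones on PE(O-39:7), after verifying that it is abundant and accumulates with labeling time. Its area will be divided by the PE(14:0/14:0) area, multiplied by the standard amount and divided by mg protein. We will then subtract the matching heptadecanol-free value.

**Assignment.** A responder must rise above its own carrier control by more than replicate variation. We will also express its level against both supplemented and untreated parental cells.

**Secondary endpoint.** PC(O-37:4), processed likewise against PC(14:0/14:0), will not influence assignment. Palmitate markedly lowers parental ether PC labeling, so a smaller gap there does not establish recovery.

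**Confirmation.** Support for this divergence covers one dose and time in HeLa cells. Before sequencing, we will inspect both classes in every clone and require other labeled ether PE species to agree.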